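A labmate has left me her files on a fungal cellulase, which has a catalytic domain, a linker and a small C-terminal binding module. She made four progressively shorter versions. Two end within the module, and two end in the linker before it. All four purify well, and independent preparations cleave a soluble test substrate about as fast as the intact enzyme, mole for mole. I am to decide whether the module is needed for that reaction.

Two of these cuts run through a folded module, which would matter if I were trying to explain a loss of activity. A leftover piece can disable an enzyme that would work with the whole module gone. Had she made only those two constructs and found them dead, I would need a longer deletion before calling the module necessary.

But nothing here is dead, and the two versions ending in the linker already test the enzyme without any of the module. Their activity answers the question directly, so I can use the straightforward reading.

I will subtract the no-enzyme blank from each initial rate, divide by the molar enzyme concentration and express the result as a percentage of the intact enzyme. I will show the separate preparations and note any modest reduction. My conclusion will be that the module is dispensable for cleaving this soluble substrate under these conditions. I will keep the substrate in that sentence, because the module may well matter on insoluble cellulose. No further constructs are needed.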